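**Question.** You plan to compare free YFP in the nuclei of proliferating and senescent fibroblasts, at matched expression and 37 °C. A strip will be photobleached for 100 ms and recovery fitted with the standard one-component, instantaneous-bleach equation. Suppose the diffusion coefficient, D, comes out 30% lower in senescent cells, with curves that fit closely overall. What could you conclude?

**Model answer.** The equation allows only one mobility, so it must express any delay as a slowing of all molecules. A small, heavily weighted group of laggards can produce nearly the same curve, and a close overall fit does not distinguish these explanations.

Slow YFP would be heavily weighted because it stays in the strip throughout bleaching. Senescent nuclei might therefore have an unchanged fast D plus a few percent of slow molecules. Claiming more viscous nucleoplasm would be premature. So would claiming a slow pool, which some laboratories find and others do not.

To decide, I would simulate the real bleach and imaging delay within each nuclear boundary and refit both groups with one component. I would average the residuals over nuclei, since the only sign may be a slight early mismatch, and accept a second pool only if it reproducibly removed that mismatch. Where possible, I would cross-check by fluorescence correlation spectroscopy, taking a photobleaching D two to three times lower as a sign of an inadequate model. I would then compare fast D and slow fraction separately, concluding that most YFP has slowed only if the fast D falls.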